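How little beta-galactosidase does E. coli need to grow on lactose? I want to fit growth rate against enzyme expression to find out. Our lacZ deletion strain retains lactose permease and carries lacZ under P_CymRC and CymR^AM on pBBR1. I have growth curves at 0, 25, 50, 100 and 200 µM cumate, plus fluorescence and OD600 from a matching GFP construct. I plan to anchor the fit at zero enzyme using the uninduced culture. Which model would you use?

Hold off on fitting, because your uninduced culture probably contains enzyme. On pBBR1, the evolved repressor's S110G and A171V substitutions raise basal expression and shorten the graded range. Your supposed zero could already support growth, while several induced points could sit near saturation.

Rebuild both plasmids with serine at CymR position 110 and alanine at 171, preserving P_CymRC and the optimized codons elsewhere. Verify the improvement against the evolved and canonical circuits on that backbone. Recalibrate with solvent alone and a few micromolar through roughly 200 µM cumate, or higher if needed, using (fluorescence − blank fluorescence)/(OD600 − blank OD600).

GFP cannot establish zero enzyme. Blot for LacZ, then assay its activity in uninduced cells against the deletion strain without lacZ. Even the reverted circuit may give activity without a band. If that supports growth, integrate a single copy and retest.

Check growth effects of the empty circuit against the bare backbone, with and without cumate. Finally, fit a saturating curve to growth versus measured activity, using the enzyme-free strain as zero.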